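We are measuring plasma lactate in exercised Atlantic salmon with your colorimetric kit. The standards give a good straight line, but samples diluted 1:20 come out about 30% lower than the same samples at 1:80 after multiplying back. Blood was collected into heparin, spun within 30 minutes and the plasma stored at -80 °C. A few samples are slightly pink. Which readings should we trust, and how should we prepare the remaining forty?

The 1:80 readings are more likely to be right, but confirm them before reporting. Exercised salmon often reach 10 to 20 mmol/L, so a 1:20 dilution may exceed the top standard and read low. If those wells were within range, the likely cause is interference from the plasma, which weakens with dilution and would not affect your standards.

To check, run three samples, including a pink one, at 1:40, 1:80 and 1:160 in assay buffer. Run each dilution with and without a known lactate spike, keeping the total within the curve. If 1:80 and 1:160 agree within about 10% after multiplying back, and spike recovery is about 90 to 110%, you can keep your 1:80 results.

In that case, thaw the remaining forty on ice, mix, and spin for five minutes at about 10,000 g and 4 °C. Dilute 10 µL of plasma into 790 µL of buffer and assay promptly in duplicate. Include fresh standards and an aliquot of pooled plasma on each plate, and adjust the dilution for anything near the ends of the curve.

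If values keep rising with dilution or recovery is poor, pass the plasma through 10 kDa spin filters and repeat the check. These remove haemoglobin and enzymes such as lactate dehydrogenase that can disturb the reaction. Perchloric acid precipitation followed by neutralisation is a cheaper alternative, though you must correct for the added volume. Use one preparation throughout, including reruns of the earlier samples.

The pink colour indicates mild haemolysis. Flag those samples and subtract a sample blank made without the enzyme mix, since haemoglobin can add absorbance. Heparin and storage at -80 °C are both suitable. At future collections, keep blood on ice and spin it as soon as possible, because the cells continue producing lactate.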